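A sign that something is present will overstate performance if performing takes more than being there. Algae stored in darkness, for example, can keep a respectable fluorescence ratio while carrying out no measurable photosynthetic electron transport. The ratio reports the potential of whatever machinery still fluoresces, and never makes it work under sustained light.

Similarly, mice whose blood vessel lining cannot secrete Wnt signals retain some liver cells that stain for the enzyme that activates carbon tetrachloride. Yet a single dose can leave no detectable injury, possibly because too little is activated. Both measurements establish that equipment exists, and leave its output untested.

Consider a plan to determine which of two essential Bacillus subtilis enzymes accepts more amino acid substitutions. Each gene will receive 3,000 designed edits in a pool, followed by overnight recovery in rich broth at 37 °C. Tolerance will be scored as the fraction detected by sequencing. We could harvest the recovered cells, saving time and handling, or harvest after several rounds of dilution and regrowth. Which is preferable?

A sequencing read resembles the stain or the ratio: it shows that an edited gene exists, whereas the conclusion concerns its ability to sustain growth. In E. coli, damaged variants survive recovery, probably because enzyme capacity is in surplus, and each gene sheds them at its own pace. If Bacillus behaves similarly, both scores will be too high, and the slower library could win falsely. That remains a suspicion until losses are followed over time.

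Choose regrowth. Sequence the recovered pools for reference, expand them, and passage three cultures of each at an OD600 no higher than 0.5, carrying about 1,000 edited cells per variant. Sample at 5, 10 and 15 generations and plot the fraction lost. Fifteen is only a starting figure borrowed from E. coli, so compare the enzymes at a common generation where both curves have flattened.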